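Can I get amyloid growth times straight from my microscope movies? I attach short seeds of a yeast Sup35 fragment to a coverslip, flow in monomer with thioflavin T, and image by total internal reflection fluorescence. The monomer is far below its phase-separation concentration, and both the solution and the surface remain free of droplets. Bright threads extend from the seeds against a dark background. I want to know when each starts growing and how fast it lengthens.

The natural first move is to trace the glowing threads frame by frame, and you should do just that. Such images can deceive when the protein sits in condensates, which stain while fresh and may never look brighter as amyloid develops. Timing then comes from the midpoint of a whole-sample fluorescence curve, with fibrils verified by electron microscopy. You have no condensates, and you can see the growth directly. Draw a kymograph along each thread, note when extension begins, and take the slope of length against time as its rate.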